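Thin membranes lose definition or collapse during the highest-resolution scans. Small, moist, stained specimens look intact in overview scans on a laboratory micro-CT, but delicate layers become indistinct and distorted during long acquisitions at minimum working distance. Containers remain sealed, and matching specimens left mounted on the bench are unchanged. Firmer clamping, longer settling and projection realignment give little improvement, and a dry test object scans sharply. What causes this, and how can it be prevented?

The likeliest cause is radiant heating of the specimen close to the source, possibly with radiation damage as well. Warmth from the tube housing can evaporate water from thin membranes and condense it on cooler parts of the container, so tissue can dry even when sealed. Dose rate also rises steeply at short distances. Both change the tissue's shape, which clamping, settling and realignment cannot correct.

To separate them, park a fresh specimen at the scan position for the usual duration with the source warm but the beam blocked, taking quick overviews before and after. A thermocouple in a dummy tube will show whether the temperature matches a real scan. Collapse without exposure, or droplets on the container wall, points to heat and drying. Damage only with the beam on, especially bubbling in immersed tissue, points to radiation.

For the next attempt, I would make these changes:

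- Wrap the container in a few snug layers of reflective (aluminised) Mylar, which reflects radiant heat while absorbing few X-rays. Secure it outside the field of view and check clearance through a full rotation. How much it helps is uncertain, so scan a spare wrapped first, then unwrapped.
- Remove the air around the tissue. Immerse it in degassed buffer or 1 to 2% low melting point agarose in a narrow, thin-walled tube, filling any cavities. This prevents drying and supports the membranes, at some cost in contrast. Just-melted cocoa butter, left to set, also works and gives a smooth background even at about 0.5 µm.
- Move a few millimetres further from the source. Recover magnification with detector distance or a higher power objective, if available.
- Reduce heat and dose. Lower the tube power and try 0.1 to 0.5 mm of aluminium to remove soft X-rays that the specimen would otherwise absorb.
- Split the acquisition into several quick, complete scans. You can then see when the damage starts and average only those before it.

If the layers still distort, strengthen fixation with about 2.5% glutaraldehyde and embed in resin, which is the most dependable fallback, although it brings some shrinkage and limits antibody staining. Critical point drying gives better contrast if exact dimensions matter less. Try a slightly larger voxel first, since an intact membrane may show more at lower resolution.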